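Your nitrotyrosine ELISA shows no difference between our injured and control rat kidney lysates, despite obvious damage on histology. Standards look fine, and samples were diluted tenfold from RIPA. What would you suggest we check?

First check where your samples fall on the standard curve. Nitrotyrosine is scarce, and a tenfold dilution may have put both groups at the detection limit. Run one injured and one control lysate at 1:2, 1:5, 1:10 and 1:20, with and without a midrange spike of standard, to separate these causes.

- If readings resemble the zero standard but spike recovery is 80 to 120%, there is too little analyte. Make more concentrated lysates, around 5 to 10 mg/mL, and use the least dilution that gives good recovery.
- If recovery is poor or dilution-corrected values disagree, the lysate is interfering, probably through its SDS and deoxycholate. Homogenize in PBS with protease inhibitors, omit reducing agents, and prepare standards in matching buffer.
- If readings are in range and both checks pass, nitration may be focal or may have peaked before harvest. Try dissected cortex or outer medulla, or an earlier time point, and normalize to protein.

Peroxynitrite-treated lysate makes a useful positive control. Real signal should also disappear after sodium dithionite treatment, provided you desalt before assaying.

If the groups still match, stain your existing sections for nitrotyrosine to look for local changes, or measure protein carbonyls or 4-HNE adducts. Histological damage can occur without a rise in total nitration.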